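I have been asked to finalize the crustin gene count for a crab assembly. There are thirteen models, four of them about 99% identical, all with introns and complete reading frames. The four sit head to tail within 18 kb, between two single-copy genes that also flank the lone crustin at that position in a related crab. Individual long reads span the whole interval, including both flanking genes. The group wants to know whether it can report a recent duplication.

Most people would start by checking that the four copies are real and then building a gene tree to place the duplications. Is there any reason for me to do otherwise?

That approach misleads when a host-like gene rides inside a large DNA virus integrated many times. Introns and intact frames would give me no protection. In that case I would expect each copy to sit within a much longer repeated block, with the same neighbors recurring, and I would need to reconstruct the block and compare its copy number with the gene count.

Here, though, all four fit into 18 kb between single-copy genes, at the position where the relative keeps its crustin. The repeated unit can only be a few kilobases long, and it lies in ordinary host sequence. There is no large element to reconstruct, so I will proceed normally.

First, I will inspect the spanning reads to confirm four units and see whether the two haplotypes differ in number. Copies following one another on a single molecule cannot be alleles of each other.

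Second, I will check depth across the array for signs of collapse, and check the other nine models for split annotations or redundant allelic contigs.

Third, I will align the coding sequences with crustins from the related crab and an outgroup, build a tree, and reconcile it with the species tree. The outgroup will help distinguish gains here from losses in the relative.

Fourth, I will compare introns and spacers between units. Gene conversion can make old tandem copies look young, so I will be cautious about dating them from coding identity.

If those checks hold, I will report thirteen host genes, including four tandem paralogs, and call the duplications recent if the comparisons support that.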